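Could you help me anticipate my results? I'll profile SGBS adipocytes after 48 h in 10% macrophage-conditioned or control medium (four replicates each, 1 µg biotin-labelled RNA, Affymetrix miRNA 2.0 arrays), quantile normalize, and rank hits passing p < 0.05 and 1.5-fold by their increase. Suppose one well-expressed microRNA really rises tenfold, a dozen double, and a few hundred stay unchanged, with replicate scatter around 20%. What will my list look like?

Your numbers let us estimate this fairly directly. A scatter of 20% is roughly 0.28 log2 units, so with four replicates per group the standard error of a difference is about 0.2. Your 1.5-fold cutoff lies about three standard errors from zero, a doubling about five, and a tenfold rise about seventeen.

Could testing so many microRNAs put a false hit on top? Among 300 unchanged ones, around 15 would pass p < 0.05 alone, but the fold cutoff reduces that to roughly one, counting both directions. Any survivor should sit near 1.5-fold, far below your leader. Cross-hybridization could lift a close relative of the induced microRNA, but that echo would normally be weaker and recognizable from its sequence. The array also carries the same sequences under other species' names, so restrict the list to human probes detected above background.

Quantile normalization can distort results when much of the distribution shifts, but thirteen changes among several hundred is a small fraction. Together with background and saturation, it may compress the increases, particularly if your leader becomes one of the very brightest signals. That tenfold rise would have to shrink to around 2.5-fold to lose first place, which is unlikely unless it starts near the array's ceiling.

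Expect the truly tenfold microRNA to head your list by a clear margin, perhaps with a measured increase somewhat below tenfold. Most or all of the dozen doubled microRNAs should follow at roughly 1.5- to 2.5-fold, in an order that mostly reflects noise, with a few possibly lost if compression pushes them below the cutoff. There may be a false positive near the bottom. That makes roughly 10 to 14 distinct increased microRNAs, nearly all real, with the top hit being the right one to follow up.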